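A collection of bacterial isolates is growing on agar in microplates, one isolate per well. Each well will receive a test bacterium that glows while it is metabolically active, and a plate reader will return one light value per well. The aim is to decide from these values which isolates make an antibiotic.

Start with what the detector sums:

Reading = background + f × L.

Here L is the uninhibited reporter's light and f is the fraction remaining. Because L is at least about a thousand times background, f = 0.01 still leaves tenfold background or more.

An agar overlay can leave just such a remainder. It fixes cells at the wall, which poorly diffusing antibiotics apparently fail to reach, so a glowing rim hides a potent producer. Therefore add the reporter in broth, using 100 µL per well at 5 × 10^5 CFU/mL.

Next, f also depends on competition. Nonproducers dim or brighten the reporter unpredictably, so only f near zero is informative. Incubate humidified at 30°C, read at 24 hours and again at 48 for slower producers, and require:

Reading ≤ mean of reporter-free blanks + 4 × their standard deviation.

The benefit of broth varies by reporter and has had limited validation, so check that the rule separates a known hydrophobic-antibiotic producer from nonproducers. Confirm hits independently, and expect to miss weak producers.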